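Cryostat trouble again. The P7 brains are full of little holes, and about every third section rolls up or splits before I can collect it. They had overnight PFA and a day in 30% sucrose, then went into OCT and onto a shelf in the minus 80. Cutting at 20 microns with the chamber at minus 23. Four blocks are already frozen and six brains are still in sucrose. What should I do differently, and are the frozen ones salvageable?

The holes are most likely ice crystals from slow freezing on the shelf. Leave the remaining six in sucrose until they sink, blot them, and give them 30 minutes in OCT. Freeze the molds in isopentane chilled on dry ice.

For the splitting, equilibrate blocks in the cryostat for an hour and try minus 18. If curling persists, use a fresh blade, adjust the anti-roll plate, or go to 30 microns.

The holes in the frozen four are permanent, and refreezing won't repair them. They may still serve for gross anatomy or checking expression, but probably not fine morphology. Use one to tune your cutting, then freeze and test one new brain before committing the other five.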